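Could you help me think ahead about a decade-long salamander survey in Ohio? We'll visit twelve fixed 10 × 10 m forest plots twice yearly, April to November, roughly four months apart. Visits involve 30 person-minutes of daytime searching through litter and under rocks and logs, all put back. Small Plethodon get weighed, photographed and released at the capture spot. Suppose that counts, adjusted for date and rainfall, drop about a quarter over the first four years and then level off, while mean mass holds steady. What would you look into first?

A fall that begins with the survey and then levels off makes me wonder about the searching itself. To explain it, disturbance would have to keep a quarter of the animals away or underground four to eight months after a brief search, with cover replaced and animals released where found. Small Plethodon are strongly attached to their home sites, and litter should resettle well within that interval, so this seems unlikely. Cumulative breakage of rotten logs could last longer, but should be visible.

A larger concern is the assumption that you find the same fraction of the population each year, so that detection cancels. Most animals are underground at any visit, and a change from roughly 20% found to 15% would produce your entire decline. Date and rainfall only partly capture soil moisture and temperature, and they miss thinning litter or a change of crew. If weighing and photography come out of the 30 minutes, search effort can drift too. Steady mean mass doesn't settle this, since it can accompany either fewer animals or poorer detection.

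I would first check whether early and late visits were comparable in observers, actual search time, soil conditions, litter depth and available cover. Record these from the start, stop the clock for handling, and use the photographs for recapture estimates if individuals are distinguishable. If detection looks stable, I would read the drop as a real local decline and compare it with habitat changes and regional counts. Your twice-yearly searches are an unlikely cause, and I would keep that schedule.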